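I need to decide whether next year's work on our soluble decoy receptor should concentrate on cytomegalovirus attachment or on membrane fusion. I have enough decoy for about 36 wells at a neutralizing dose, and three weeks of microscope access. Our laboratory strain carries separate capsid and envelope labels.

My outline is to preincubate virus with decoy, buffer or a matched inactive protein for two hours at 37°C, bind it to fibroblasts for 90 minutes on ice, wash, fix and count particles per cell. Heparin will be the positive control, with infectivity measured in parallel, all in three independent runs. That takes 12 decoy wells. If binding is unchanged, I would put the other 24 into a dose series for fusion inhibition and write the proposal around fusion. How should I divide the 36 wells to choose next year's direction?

Ninety minutes on ice will mostly report virus sticking to heparan sulfate. Chilling is useful because it stops entry, but it also stiffens the membrane and slows receptor movement, so any firmer attachment that depends on gathering protein receptors may barely develop. That is the very interaction my decoy is likely to block. Cold binding could therefore look unchanged even if the decoy reduces attachment at 37°C. Heparin would not expose this, since it blocks the step that still works in the cold.

Poor decoy binding is less of a worry, because the preincubation is warm and parallel infectivity will confirm neutralization. Decay of the virus over those two hours is shared by the buffer control, and the inactive protein covers nonspecific effects. Dense bodies could inflate an envelope count, but I can count only particles with a capsid signal.

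The weak step is going from unchanged binding straight to fusion. A dose series would use two thirds of my decoy on a mechanism I had reached only by elimination. Yet the two labels let me look directly: attached or engulfed virions should carry both, while capsids that have penetrated should have lost the envelope signal. Total capsids per cell would measure association, and the fraction without envelope would estimate penetration. The decoy could well reduce both, so I need their relative sizes.

I will keep 12 wells for the cold assay and its infectivity measurements. Another 12 will get pretreated virus directly at 37°C, fixed at an early and a later time, in duplicate across three runs. The last 12 will get untreated virus bound on ice, then washed, exposed to decoy and warmed, split between imaging and infectivity. Each arm keeps its controls, and I will score virus fixed before warming to establish how many capsids already lack an envelope signal.

If warm association falls enough to explain most of the neutralization, next year goes to attachment. If particles accumulate normally but keep their envelopes, it goes to fusion and its triggering, especially if the decoy also works after binding. I am fairly confident this will separate the two within three weeks, and the dose series can wait.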